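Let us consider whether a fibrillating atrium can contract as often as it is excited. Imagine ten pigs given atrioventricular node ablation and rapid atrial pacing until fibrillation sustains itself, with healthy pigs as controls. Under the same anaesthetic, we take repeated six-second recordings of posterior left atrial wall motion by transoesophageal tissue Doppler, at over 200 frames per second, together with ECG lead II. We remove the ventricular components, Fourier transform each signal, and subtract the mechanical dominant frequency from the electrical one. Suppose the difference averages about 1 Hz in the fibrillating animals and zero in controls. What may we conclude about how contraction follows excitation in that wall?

Sustained fibrillation in pigs runs at roughly 6 to 9 Hz, leaving about 110 to 170 ms per cycle. That is comparable to or shorter than an atrial twitch and its calcium recovery, so incomplete mechanical following is plausible. The instruments can resolve it: 200 frames per second gives over twenty samples per cycle, and six seconds gives frequency bins of about 0.17 Hz, one sixth of the difference.

One concern is that lead II pools both atria while Doppler samples one wall. To create the result, the surface frequency would have to exceed the local electrical frequency by about 1 Hz consistently. Regional gradients of that size occur, but in sustained fibrillation the posterior left atrium is usually among the fastest regions. Pooling should therefore tend to lower the electrical estimate and understate the gap. A local electrogram would confirm this, but a reversed gradient across ten animals is unlikely.

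A second concern is that muscle smooths rapid inputs, favouring the slower part of an irregular spectrum even when every excitation produces some force. For a peak near 7 Hz with a spread of roughly 0.5 to 1 Hz, ordinary smoothing might shift it by about 0.1 to 0.5 Hz, and measuring velocity partly offsets that bias. This could contribute but probably falls short of the whole difference. The controls, beating slowly and regularly, check the processing without testing this effect.

The reasonable conclusion is that the fibrillating wall shows electromechanical dissociation in rate: its dominant motion is about 1 Hz slower than the electrical rhythm, consistent with contraction failing to follow every excitation as a distinct beat. The gap should not be read as exactly one missed contraction per second, because dominant frequency is not a beat count, and weak, fused or intermittently alternating contractions could all contribute. Nor does it distinguish a normal limit at high rates from damage caused by remodelling.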